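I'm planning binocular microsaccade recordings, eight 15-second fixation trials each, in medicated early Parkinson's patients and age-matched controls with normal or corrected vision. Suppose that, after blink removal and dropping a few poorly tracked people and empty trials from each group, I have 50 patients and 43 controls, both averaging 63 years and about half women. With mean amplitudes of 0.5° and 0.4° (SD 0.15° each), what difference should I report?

Your exclusions could have left the groups unlike each other, but the ages and sex proportions you give describe the people who remain, and they still match. Selection on amplitude itself is also unlikely to explain the gap. Shifting one group's mean by 0.1° through losing, say, three people would require them to lie roughly 1.7° from the rest, over ten standard deviations away. Empty trials contribute no amplitudes to average.

Noisier tracking in patients could hide their smallest microsaccades and raise their mean, an error that would not cancel. However, it would have to remove a substantial share of their events, and nothing you describe indicates such an imbalance after poorly tracked participants were dropped from both groups.

Taking the SDs as variation between participants' means, the standard error of the difference is 0.15 × √(1/50 + 1/43), or 0.031°. Report that amplitudes were 0.10° larger in patients (0.5° versus 0.4°, or 25%), with a 95% confidence interval of about 0.04° to 0.16°, t(91) = 3.2, p ≈ 0.002 and Cohen's d ≈ 0.67. Give the exclusion counts, and describe the finding as applying to medicated early Parkinson's disease.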